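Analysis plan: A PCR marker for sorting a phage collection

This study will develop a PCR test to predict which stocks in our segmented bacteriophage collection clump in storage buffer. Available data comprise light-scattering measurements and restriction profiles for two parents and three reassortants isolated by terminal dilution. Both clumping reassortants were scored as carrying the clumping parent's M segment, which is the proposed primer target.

The target will be verified before primers are designed. Terminal dilution can leave two parental versions of a segment together, and restriction profiles can overlook both this and point mutations, so the marker could track the wrong segment.

We will fully sequence the measured passages and their parents, reviewing raw reads for mixed positions and novel variants. Each reassortant will then be plaque-purified, and several descendants will be genotyped and remeasured. Primer design will proceed only if clumping reliably follows M among verified clones of independent origin. Otherwise, the target will be reconsidered.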